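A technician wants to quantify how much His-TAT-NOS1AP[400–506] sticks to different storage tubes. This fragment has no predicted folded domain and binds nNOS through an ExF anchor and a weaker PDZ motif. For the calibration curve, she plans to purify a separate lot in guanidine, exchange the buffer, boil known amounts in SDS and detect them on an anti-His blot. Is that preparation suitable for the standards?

**When does denaturing purification cause trouble with this fragment?**
It causes trouble when a cell-free experiment needs the terminal motif to occupy the nNOS PDZ pocket. Such preparations compete poorly there despite binding nNOS well.

**What must these standards do?**
They need only supply known amounts of tagged polypeptide. They are boiled in SDS and never have to bind nNOS, so pocket occupancy cannot affect the calibration.

**How should she proceed?**
She should use guanidine as planned, check purity and concentration, and load a dilution series within the blot's linear range.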